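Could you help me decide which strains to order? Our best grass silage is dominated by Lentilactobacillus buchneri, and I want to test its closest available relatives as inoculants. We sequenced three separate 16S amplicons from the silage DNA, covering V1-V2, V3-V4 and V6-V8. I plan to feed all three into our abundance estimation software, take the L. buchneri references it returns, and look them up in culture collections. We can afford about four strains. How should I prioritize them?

Your order depends on that reference list, so first find out whether one amplicon gives a sharper list than all three. Software such as SMURF fits read counts, assuming that a reference contributes equally to each region it amplifies. If your organism overamplifies in one region, the fit can add references predicted to amplify only there. Sequencing errors bring in close relatives as well. Combining helps on average, but you could end up buying strains that were listed only to explain noise.

1. Prepare the database for your primers and read length, permitting two mismatches per primer.
2. Drop reads below 0.01% of their region's total. Remove references that match a region's primers perfectly but have no reads there. Look at depth first, since a shallow library can remove a real but rare organism.
3. Run the whole community four times with identical settings, once per amplicon and once jointly. This is the step that matters most.
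4. From each run, pull every group of indistinguishable references assigned to L. buchneri. Keep the small groups, because divergent gene copies or errors can spread one organism over several.
5. Split each group's frequency equally among its members, and scale the values to sum to one within the species. With these proportions p, calculate ambiguity = exp(−Σ p ln p).
6. Record all four values, and use the least ambiguous run as your draft shopping list.

If the joint run loses, compare the species' read counts across amplicons and see whether the added references amplify in only one. Choosing the narrowest run is not a validated rule, so check its candidates against the other amplicons' reads, then give priority to available strains that pass.

If possible, also isolate the organism and Sanger-sequence its full 16S gene before ordering. Its sequence may be absent from the database, in which case no run can find it. Even a perfect 16S match will still need your silage test to establish performance.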